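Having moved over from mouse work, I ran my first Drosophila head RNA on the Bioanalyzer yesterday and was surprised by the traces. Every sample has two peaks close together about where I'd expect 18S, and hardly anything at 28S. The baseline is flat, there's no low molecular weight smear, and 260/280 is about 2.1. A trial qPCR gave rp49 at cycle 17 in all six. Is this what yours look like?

That's exactly what good Drosophila RNA looks like. Fly 28S rRNA is naturally cleaved into two similarly sized pieces, held together by base pairing. The heating step before loading separates them at this "hidden break", and both run close to 18S, giving your doublet and almost nothing at the mouse 28S position. The flat baseline and lack of smear show that the RNA is intact, and rp49 at cycle 17 in all six says the preps are consistent.

Ignore the 28S/18S ratio and don't rely on the RIN, which can be low or missing for excellent insect RNA. Judge the traces by eye instead. Real degradation gives shrinking, broader rRNA peaks and a raised baseline towards the shorter sizes. A little signal around 100 to 200 nucleotides is just small RNA, especially in TRIzol preps.

If you'd like to see it for yourself, run one aliquot without the usual two minutes at 70°C, and much of the 28S peak should reappear. There's no need to do that before using these samples.

If they're going for sequencing, tell the facility that it's insect RNA so they don't reject it on RIN. Poly(A) selection works as it does for mouse, but rRNA depletion needs probes designed for flies.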